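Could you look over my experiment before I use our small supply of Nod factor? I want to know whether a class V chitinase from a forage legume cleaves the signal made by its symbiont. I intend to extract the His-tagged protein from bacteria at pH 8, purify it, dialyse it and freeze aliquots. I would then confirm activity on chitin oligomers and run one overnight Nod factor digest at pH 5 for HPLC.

Budget for four digests plus controls. Your extraction and assay conditions can return a blank from a chitinase that really cleaves Nod factors, and passing the oligomer test does not exclude that outcome.

Purify half of your pellet as intended. Take the remainder through nickel purification at pH 7.5, eluting with 600 mM imidazole. For every 100 µL of eluate, immediately mix in 100 µL of glycerol and 47 µL of 500 mM sodium acetate, pH 4.0, to neutralise it. Use this fresh. The procedure succeeds with MtCHIT5b, which makes it a reasonable opening attempt for your protein.

Test both preparations in pH 5 acetate and pH 7 phosphate, using 0.25 µg/mL enzyme and 60 µM Nod factor for 12 hours at 37 °C. Each 100 µL digest costs only 6 nmol of substrate. Add empty-vector and oligomer controls, and check product peaks by mass spectrometry.

Should all four be blank, try more enzyme, other Nod factors and the known hydrolase MtNFH1 before concluding anything. Otherwise, take up whichever change reveals cleavage, staying with your original plan if it performs equally well.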